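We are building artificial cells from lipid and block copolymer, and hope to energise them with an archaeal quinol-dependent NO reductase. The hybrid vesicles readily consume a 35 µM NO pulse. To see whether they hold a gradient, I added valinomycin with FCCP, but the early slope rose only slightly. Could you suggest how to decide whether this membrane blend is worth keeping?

Keep the blend until you know what those compounds do to the protein. Valinomycin can inhibit a quinol-dependent reductase, which would make a sealed membrane look leaky. Whether your archaeal enzyme is susceptible needs testing.

Begin with enzyme in detergent and your usual donor. Measure activity with solvent, valinomycin, FCCP, CCCP and your original mixture. No gradient exists there, so a slowdown reveals direct inhibition. FCCP needs its own test even if CCCP proves harmless.

Next, give fresh vesicles just one non-inhibitory protonophore, for example 10 µM CCCP if it passed, and give a parallel sample solvent. Record until the NO runs out. Divide the protonophore slope by the solvent slope at an identical low concentration, such as 8 µM. At 35 µM, substrate inhibition may suppress mainly the uncoupled rate.

Reproducible stimulation, confirmed with another donor and absent with a non-electrogenic reductase, supports an enzyme-generated gradient. If the ratio stays near 1, measure the potential directly before rejecting the material, since turnover may be insensitive to it.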